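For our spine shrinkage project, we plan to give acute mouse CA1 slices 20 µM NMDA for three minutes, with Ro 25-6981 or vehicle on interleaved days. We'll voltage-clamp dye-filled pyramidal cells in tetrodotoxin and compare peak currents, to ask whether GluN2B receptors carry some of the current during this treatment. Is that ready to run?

You're inhibiting a receptor that stays in place, so consider what it can still do. In fly wings, a truncated receptor keeps capturing ligand, and so affects neighbouring cells differently from receptor depletion. Similarly, GluN2B under Ro 25-6981 still binds agonist and triggers spine shrinkage, which is why testing its role in shrinkage takes a glutamate-site competitor such as conantokin-G.

That misleads only when the surviving activity produces the thing being measured. Your endpoint is current, the very function this drug reduces. The spines may well shrink in both groups, but a smaller peak with the drug would still show that GluN2B receptors contribute current. Run it as planned with Ro 25-6981.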